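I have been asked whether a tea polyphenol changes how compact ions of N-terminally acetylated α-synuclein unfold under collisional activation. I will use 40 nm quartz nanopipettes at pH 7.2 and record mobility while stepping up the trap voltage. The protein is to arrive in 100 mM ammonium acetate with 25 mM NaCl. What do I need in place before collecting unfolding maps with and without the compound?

That buffer is salty for a disordered chain with oppositely charged ends, and I need a compact precursor. NaCl expands this protein in solution and can nearly eliminate its compact ions. Even extra ammonium acetate can favour extended ones, leaving little to unfold.

I will exchange both samples into 20 mM ammonium acetate without NaCl and run one saltier aliquot to confirm the direction. Unless that aliquot gives more compact ions, I will stay at 20 mM, check precursor mobility, and try an intense, compact, low-charge ion first.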